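Protein spectroscopists ordinarily take it for granted that light at 295 nm excites only tryptophan. Some proteins in mildly alkaline solution also emit from another source, probably ionized tyrosine, making a buried tryptophan seem exposed. A setting chosen to select one component still admits anything else that responds there.

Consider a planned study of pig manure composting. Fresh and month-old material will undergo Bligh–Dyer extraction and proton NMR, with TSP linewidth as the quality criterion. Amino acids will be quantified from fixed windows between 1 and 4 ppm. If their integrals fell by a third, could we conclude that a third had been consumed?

Selection again rests on position alone, so overlapping material will be counted as analyte. The windows correspond to the optical setting, and other extracted organic matter to the second emitter. If that matter falls proportionally more than the amino acids, the fraction consumed will be exaggerated, whereas a smaller fall, no change or an increase would understate it.

The conclusion must therefore wait. In fecal Bligh–Dyer extracts, broad, sample-dependent background can inflate integrals at 1–5 ppm even when TSP is sharp, and compost should be checked for it. Compare magnified baselines at both ages with those of matched water extracts passed through thoroughly rinsed 3 kDa filters. If the unfiltered baselines stand higher, ultrafilter throughout, or subtract local minima using one search width tuned to the filtrates, and then recalculate the decline.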